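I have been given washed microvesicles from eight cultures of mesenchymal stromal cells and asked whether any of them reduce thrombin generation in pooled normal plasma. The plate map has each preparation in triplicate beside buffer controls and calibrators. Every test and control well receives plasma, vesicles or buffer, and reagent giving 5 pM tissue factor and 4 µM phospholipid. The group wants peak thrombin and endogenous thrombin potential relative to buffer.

Should I block tissue factor pathway inhibitor first? That matters when washed vesicles are the only trigger, because the inhibitor holds weak samples to late, unfinished, poorly repeatable curves. Here, though, each reaction gets 5 pM tissue factor with phospholipid, which drives normal plasma through a complete curve well within the run. The weak trigger that causes the trouble is absent, and blocking could hide an anticoagulant effect I am meant to find. I will use untreated plasma, run the standard calibrated assay, and compare each preparation's peak and area with buffer.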